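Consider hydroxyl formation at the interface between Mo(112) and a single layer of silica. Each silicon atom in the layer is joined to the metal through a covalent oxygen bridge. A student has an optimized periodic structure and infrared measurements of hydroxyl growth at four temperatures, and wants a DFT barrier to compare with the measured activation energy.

Start from the bonded structure and compute one pathway, relaxing the film, adsorbates and upper metal layers. Locate the barriers with nudged elastic bands, including reactant entry, and use one kinetic model to obtain the apparent activation energy. A second series, with the film's x and y fixed and z free, is needed when a weakly bound sheet has an unknown lateral position, since sliding can alter barriers substantially. Here the oxygen bridges establish that position, so ordinary relaxation is appropriate.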